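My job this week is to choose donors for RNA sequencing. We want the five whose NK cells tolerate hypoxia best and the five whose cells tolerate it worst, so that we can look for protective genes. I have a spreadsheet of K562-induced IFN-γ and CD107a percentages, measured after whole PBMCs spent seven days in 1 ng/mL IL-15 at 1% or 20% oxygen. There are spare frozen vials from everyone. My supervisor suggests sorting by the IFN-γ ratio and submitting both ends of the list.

I cannot trust that ranking yet. By day 7, normoxic NK cells have divided and lost cytokine output, while hypoxic cells have barely divided. My most tolerant donors could simply be those whose controls proliferated most, and we would end up sequencing for differences in growth. CD107a is no substitute, because it evens out by then while killing stays impaired.

I will first plot the two arms separately to see whether high ratios come from low controls. Then I will thaw spare vials, label the PBMCs with a division dye, and challenge them on day 3 for five hours at their assigned oxygen levels. I will rank donors by (stimulated − unstimulated at 1%) / (stimulated − unstimulated at 20%), checking that the extremes hold among cells with equal division counts.

Support for this timing is limited, so a few donors will go through both days first. If their day 7 IFN-γ advantage shrinks within matched generations, proliferation is the likely cause. Before calling anyone's cytotoxicity tolerant, I will measure target death. The sequencing order can wait for the new ranking.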